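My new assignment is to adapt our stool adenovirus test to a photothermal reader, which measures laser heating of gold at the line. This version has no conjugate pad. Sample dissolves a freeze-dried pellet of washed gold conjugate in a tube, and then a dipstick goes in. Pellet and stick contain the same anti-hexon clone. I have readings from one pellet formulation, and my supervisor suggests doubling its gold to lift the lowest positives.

The laser cannot rescue virus that flows past the line. Detector still binds first in the tube, so heavier coating or extra gold could hide capture sites, however repetitive the capsid or thorough the washing.

I will make pellets from one fixed volume, combining 0.5–2 times the minimum salt-stabilizing antibody load with OD 0.5–8 in a full grid. After duplicate runs of weak stool positives and blanks, I will keep the strongest stable formulation whose blanks stay clean. Findings elsewhere conflict, favoring anything from OD 0.5 to a background-limited 4–6, so I must verify the direction on this reader.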